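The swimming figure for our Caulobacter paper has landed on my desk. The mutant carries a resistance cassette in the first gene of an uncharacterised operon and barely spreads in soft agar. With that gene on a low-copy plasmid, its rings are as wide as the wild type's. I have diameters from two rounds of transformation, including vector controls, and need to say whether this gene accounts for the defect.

Ordinarily I would take rescue as proof, but that assumes the plasmid restored only one gene. It could also have recombined into the operon and reactivated the rest, in both rounds. Nobody knows how common that is, so I will check.

I will repeat the assay with all four strain types and measure downstream transcripts from those same cultures. In the rescued clones, I will test for vector-chromosome junctions and amplify across the locus from outside the cloned region to detect repair. Swimming without downstream expression credits this gene. Restored expression credits only the operon.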